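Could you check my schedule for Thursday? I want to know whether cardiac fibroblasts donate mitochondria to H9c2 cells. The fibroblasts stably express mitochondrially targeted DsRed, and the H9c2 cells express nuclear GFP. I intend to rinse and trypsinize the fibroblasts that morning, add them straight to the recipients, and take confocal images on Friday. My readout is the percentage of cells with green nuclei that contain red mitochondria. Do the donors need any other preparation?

Your schedule is fine, and you can mix the cells as soon as they are harvested. Donors need extra preparation when they have been stained with MitoTracker, which keeps seeping out after rinsing and can color the recipients' own mitochondria. Those donors need about a day in dye-free medium. Your red signal comes from a protein that the fibroblasts make and import into their mitochondria. It cannot diffuse across membranes as a small dye does, so waiting would gain you nothing.

On Thursday, confirm that the donor mitochondria are bright, then rinse, trypsinize, neutralize, spin and count. A 1:1 ratio is a sensible starting point. Plate each population alone as well, to set the red threshold and check bleed-through between channels.

On Friday, collect stacks with identical settings across wells. Score a recipient as positive when red organelles lie inside it, taking care to exclude fibroblast processes running above or below. Divide the positive recipients by all recipients examined and multiply by 100.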